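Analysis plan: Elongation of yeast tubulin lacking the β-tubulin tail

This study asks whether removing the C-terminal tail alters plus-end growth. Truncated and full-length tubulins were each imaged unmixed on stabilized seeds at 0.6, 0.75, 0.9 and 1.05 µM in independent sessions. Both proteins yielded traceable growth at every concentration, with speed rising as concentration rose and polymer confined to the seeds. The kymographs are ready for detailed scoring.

We will compare the proteins directly at the four matched concentrations. A different design would be necessary if the truncation promoted assembly so strongly that tubulin polymerized in solution and seeded growth became unmeasurable. That circumstance calls for diluting the pure variant below the wild-type range, with an equal blend held in reserve. Here both proteins grow on seeds throughout the same range, so the existing series are sufficient.

A scorer unaware of sample identity will measure the length gained per unit time in each growth episode. Rates will be averaged by session, protein and concentration, with the session serving as the unit of replication.

Each series will be fitted to v = kC − b, relating mean rate v to concentration C, and residuals will be inspected for curvature. The primary outcome will be the ratio of truncated to full-length slopes, with its confidence interval, which estimates the relative apparent on-rate. Rate differences at each concentration will be secondary outcomes. The apparent critical concentration, b/k, will be labeled as an extrapolation.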